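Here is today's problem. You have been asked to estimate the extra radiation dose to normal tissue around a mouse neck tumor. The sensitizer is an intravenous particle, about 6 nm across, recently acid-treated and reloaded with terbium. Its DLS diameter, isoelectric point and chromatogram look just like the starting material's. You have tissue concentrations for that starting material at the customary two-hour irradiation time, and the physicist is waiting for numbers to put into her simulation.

What will you send her? Her answer depends on how much metal is present when the beam comes on, and you haven't measured that for this particle. Those three matches don't establish equal clearance. DLS weights diameter to the sixth power, so losing the smallest particles barely registers. Yet around the kidney's cutoff, 6–8 nm, another nanometer or two might mean hours more in blood.

So compare both preparations by Taylor dispersion with ICP-MS. Fit Gaussians to distinguish particles from fragments. Diffusivity D is r²t/(24σ²), using capillary radius, mean elution time and temporal variance. Diameter is thermal energy divided by 3πηD, where η is viscosity.

Now comes the part that matters most, because size is only a suspected explanation. Give each preparation at treatment dose, and sample at least three mice at each of 1, 2, 4 and 24 hours and a week. Measure the metals in blood, tumor, neck tissues, kidney, liver and spleen. Find when blood and neck levels are down but tumor levels hold. Irradiate then, and send her those concentrations.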